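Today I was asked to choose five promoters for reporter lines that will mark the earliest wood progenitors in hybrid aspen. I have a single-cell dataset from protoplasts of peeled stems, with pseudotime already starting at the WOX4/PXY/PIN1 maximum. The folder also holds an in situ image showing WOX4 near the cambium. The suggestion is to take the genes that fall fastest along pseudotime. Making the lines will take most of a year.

My shortlist depends entirely on whether time zero is really early. Few initials survive peeling, and differentiating rays can then top the ranking for those three markers. If that happened here, I would spend a year building ray reporters. The image does not reassure me, because rays run right through the youngest xylem.

Before choosing promoters, I need whole transcriptomes of microdissected rays, vessels and fibers, preferably from the internode we digested. I will correlate the clusters against them and count jointly upregulated genes, requiring at least twofold enrichment and adjusted P below 0.05. Wherever both measures point to one cell type, I have an endpoint.

Next I will work backward to candidate ray and fusiform origins, confirm that meristem gene sets peak there, and rerun pseudotime. My promoters will come from those clusters, although their progenitor status stays hypothetical without lineage tracing.

Not every lab finds this reversal, so I should test the existing root before discarding it. Photosynthesis transcripts there, together with WOX4 staining along rays in tangential sections, would point to ray parenchyma.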